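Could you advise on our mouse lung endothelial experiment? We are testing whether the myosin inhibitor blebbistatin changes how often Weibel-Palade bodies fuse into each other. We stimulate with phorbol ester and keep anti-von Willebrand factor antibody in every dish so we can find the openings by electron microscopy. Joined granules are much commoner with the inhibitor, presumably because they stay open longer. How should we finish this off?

Start by repeating inhibitor and vehicle with and without antibody during stimulation. Label external von Willebrand factor after fixation, without permeabilising, and score the fraction of fused granules touching another. Report the antibody-free difference as the inhibitor's effect, and any extra difference with antibody as interaction.

Staying open is insufficient: actin disruption alone keeps granules open for minutes without increasing cumulative fusion. The large rise comes when antibody also traps cargo, probably stalling clathrin-mediated retrieval, so matched dishes cannot cancel it. Whether blebbistatin acts likewise in mouse cells is uncertain, and these arms will tell you.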